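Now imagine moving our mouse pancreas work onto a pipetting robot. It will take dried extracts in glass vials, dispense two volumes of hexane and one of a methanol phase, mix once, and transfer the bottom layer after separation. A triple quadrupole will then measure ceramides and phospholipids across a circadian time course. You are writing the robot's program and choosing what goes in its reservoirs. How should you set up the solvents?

Fill the methanol reservoir with 2% water in methanol. The robot is doing the same partition you would do by hand, so water exacts the same price. Relative to anhydrous methanol, about a quarter of your ceramide signal goes at 2%, and more than half at 5%. Your phospholipids stay mostly behind and won't alert you. Why include any water? Because 2% curbs triglyceride and cholesteryl ester carryover. During setup, measure ceramide and triglyceride in both layers at 0% and 2%, then lock in the least water that clears enough fat.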